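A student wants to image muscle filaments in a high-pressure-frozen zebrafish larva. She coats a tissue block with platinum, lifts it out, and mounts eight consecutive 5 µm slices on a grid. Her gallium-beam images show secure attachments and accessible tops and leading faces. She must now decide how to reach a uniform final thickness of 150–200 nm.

**Would a low-current polish followed by a face coating prepare these slices adequately?**

No, because cutting left their tops uncovered. The polishing beam enters there and is thought to copy surface bumps into furrows down the face. Platinum covers furrows unevenly, so thinning produces stripes of unequal thickness, known as curtaining.

**What order should she follow instead?**

She should cap, polish, and then coat. The decisive addition is about 20 seconds of organometallic platinum on the tops, with the grid facing the injector. With the grid facing the ion beam, she then polishes through that platinum using a cleaning cross-section at 30 kV, 1 nA, and about 4 µm depth. The faces receive about 60 seconds of coating at roughly 10° before stepwise thinning.

**How will she know whether it worked?**

She must test a slice herself, since the evidence is limited and not all labs see a benefit. Cryo-TEM should reveal an intact platinum border and few stripes. Stripes trailing from holes in that border implicate face preparation or coating.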